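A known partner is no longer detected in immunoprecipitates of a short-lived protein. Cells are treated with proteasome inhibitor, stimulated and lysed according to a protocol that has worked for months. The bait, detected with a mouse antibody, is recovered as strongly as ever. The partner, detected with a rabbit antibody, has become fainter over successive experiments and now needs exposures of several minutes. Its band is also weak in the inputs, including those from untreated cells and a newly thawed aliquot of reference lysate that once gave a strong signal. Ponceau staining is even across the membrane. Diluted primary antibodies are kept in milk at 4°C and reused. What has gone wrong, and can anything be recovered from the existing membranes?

The reused rabbit primary has most likely gone off. Repeated use depletes the antibody, and milk spoils at 4°C, which fits the gradual fading. Weak signal from the reference lysate points to detection, while the strong bait and even Ponceau argue against problems with transfer or substrate. Your interaction is probably intact.

The other suspect is the anti-rabbit secondary, which the mouse bait blot doesn't test. Run reference lysate on replicate strips and compare old and freshly diluted primary, adding a strip with another reliable rabbit antibody.

- If fresh primary restores the band, discard the old dilution.
- If both rabbit antibodies are weak, replace the secondary.
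- If only the other rabbit antibody works, the partner antibody stock has deteriorated, so try a new aliquot or lot.

The existing membranes are very likely usable because the protein should still be bound. Rewet any dried PVDF in methanol (use buffer for nitrocellulose), wash in TBST, reblock, and incubate overnight at 4°C in fresh primary, followed by fresh secondary. Start with your least valuable blot. Skip stripping unless the bait signal overlaps the partner, since it removes protein. Recovery of the input bands tells you it has worked, but compare intensities only within each membrane.

In future, dilute the primary fresh, or keep it in BSA/TBST with 0.02% azide for a few uses. Keep azide out of HRP secondaries.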